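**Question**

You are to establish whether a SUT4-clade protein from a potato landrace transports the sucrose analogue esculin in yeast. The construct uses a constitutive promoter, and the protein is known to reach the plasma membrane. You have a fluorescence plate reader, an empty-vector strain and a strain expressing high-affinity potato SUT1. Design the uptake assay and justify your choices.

**Model answer**

Failure to reach the cell surface would be the first concern, but the stated location removes it.

The remaining difficulty is that the positive control is a stronger performer than the unknown. An assay adjusted until its best responder shows up can still leave a weaker one below detection. In blood tests for tumour cells, for example, directly labelled antibodies find cells rich in cytokeratin while missing most cells with little, so validation on a bright line conceals the loss.

SUT1 corresponds to that bright line. SUT4-clade proteins generally have lower affinity, and at the standard 1 mM esculin a functional one can be indistinguishable from the empty vector, probably because it is mostly unoccupied. It would then be wrongly called inactive. Findings differ between laboratories, so I would test for this directly.

I would compare 1, 2, 4 and 8 mM esculin at pH 5, since 8 mM can reveal potato SUT4, and include empty-vector cells at every concentration. After 60 minutes at 30 °C, I would wash twice, read fluorescence and divide by OD600. At a concentration giving reproducible separation, I would add 20 mM sucrose, glucose or sorbitol to separate samples. Substantial, though partial, inhibition by sucrose alone would support specific transport.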